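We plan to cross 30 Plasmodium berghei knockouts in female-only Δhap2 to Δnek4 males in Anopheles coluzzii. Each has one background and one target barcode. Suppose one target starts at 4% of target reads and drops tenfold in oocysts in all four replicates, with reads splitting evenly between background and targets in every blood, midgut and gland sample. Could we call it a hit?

Best answer. You are relying on a mutation to remove just one function, and such tools can damage others. A mutation meant to separate BRAF kinase pairs also weakens some drugs' binding, exaggerating the importance of pairing. The equivalent trouble here would require the sterility deletion to carry its own cost after fertilization. Δmap2 appears to, since its barcode share falls below half and becomes erratic in oocysts and sporozoites.

Your even split shows Δhap2 holding at 50% throughout, as a suitable background should. So yes, read the depletion normally. Report its size relative to the blood fed, and put the gene on your hit list for routine clonal confirmation.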